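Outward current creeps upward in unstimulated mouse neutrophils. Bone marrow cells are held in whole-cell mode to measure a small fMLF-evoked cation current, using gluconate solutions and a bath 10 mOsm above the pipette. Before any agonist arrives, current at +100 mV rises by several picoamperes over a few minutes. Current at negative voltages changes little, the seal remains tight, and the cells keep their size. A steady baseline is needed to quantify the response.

The likely cause is LRRC8A-dependent anion current. Although called swelling-activated, it starts with dialysis even in shrinking cells. Gluconate reduces it without abolishing it, being roughly a sixth as permeant as chloride.

To confirm this, apply voltage steps and look for immediate activation, no tail currents and a sag beyond about +90 mV. The sag is not always visible. Next, perfuse chloride in place of gluconate, with free divalents unchanged and junction potentials corrected. Outward anion current will increase.

To fix it, bathe cells in 100 µM NPPB from sealing onward, or change to amphotericin perforated patch, where the current scarcely develops. Perforated recording prevents loading of messengers or chelators, and the NADPH oxidase may activate unprompted. It is also the best setting for checking that NPPB preserves the fMLF response. Do not substitute tamoxifen, which eventually produces large leaks. If sugar replaces some pipette salt, restore ionic strength to about 150 mM.

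The residual depends on your solutions, so repeat the chloride exchange at the end of a full-length recording.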